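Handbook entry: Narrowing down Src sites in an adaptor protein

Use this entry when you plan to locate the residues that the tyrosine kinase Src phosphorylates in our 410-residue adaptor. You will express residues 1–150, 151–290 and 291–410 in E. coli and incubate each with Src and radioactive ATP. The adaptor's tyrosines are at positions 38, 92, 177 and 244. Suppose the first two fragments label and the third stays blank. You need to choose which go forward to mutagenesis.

1. Check the controls. A known substrate should label, and the two fragment bands should be absent from kinase-dead, tag-only and no-substrate reactions, because Src also labels itself.

2. Look for possible sites in the blank fragment. A negative can mislead when the fragment contains them: with Aurora B and one kinesin, a bacterial fragment stays unlabeled although a shorter piece of it labels well. That isn't established for Src, but a blank fragment with predicted sites would be worth checking beside a shorter piece.

3. Compare the boundaries with the tyrosine positions. The last tyrosine is residue 244, so residues 291–410 offer Src nothing to phosphorylate. No truncation could change that, however the protein folds, so make no further constructs from this region.

4. Keep all four tyrosines as candidates, even if one fragment is much brighter. Band strength doesn't measure biological importance, and each site still needs evidence in native protein.

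5. Drop residues 291–410 from the site search, and take the two labeled fragments into mutagenesis as usual.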